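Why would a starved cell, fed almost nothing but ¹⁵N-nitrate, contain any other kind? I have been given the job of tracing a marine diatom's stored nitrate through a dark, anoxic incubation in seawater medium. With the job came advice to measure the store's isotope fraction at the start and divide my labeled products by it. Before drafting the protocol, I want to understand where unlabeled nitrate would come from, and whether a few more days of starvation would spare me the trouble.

The source is unsettled. Old nitrate may survive starvation, or unlabeled nitrate may enter during reloading, through carryover or from the seawater base. Longer starvation is an untested fix, and it would do nothing about nitrate that arrives afterward.

The effect itself is established. In Skeletonema marinoi in Baltic seawater media, starvation and reloading with nearly pure tracer can leave the store only about half labeled. A well-mixed store passes that proportion on to its products. If I counted just their ¹⁵N, I would understate conversion and go hunting for leakage or assimilation to explain the shortfall.

Fortunately, the correction works whichever source is responsible, so my protocol can be written now.

1. Once loading ends, I rinse away outside tracer with nitrate-free NaCl solution at the medium's salinity. Any left behind would be counted as stored.
2. I take three samples at time zero, spin them down and keep the pellets at -20°C.
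3. I determine all the stored nitrate on the NOx analyzer, which is blind to isotopes, and the labeled portion by the cadmium/sulfamic acid assay. A standard of known enrichment goes in the same run.
4. I calculate f = stored ¹⁵N-nitrate / total stored nitrate. Every loading gets its own value, since one half is only a rough guide.
5. I track the store and its products in triplicate, confirming that the cells do not refill, because the arithmetic treats f as constant.
6. I divide the ¹⁵N in each product by f, add the results and set the sum against the stored nitrate lost.

Handled this way, budgets for dark, anoxic diatom cultures nearly balance, and only the remainder calls for another explanation. I will leave the starvation period as it is and book both nitrate assays for three starting pellets from every loading.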